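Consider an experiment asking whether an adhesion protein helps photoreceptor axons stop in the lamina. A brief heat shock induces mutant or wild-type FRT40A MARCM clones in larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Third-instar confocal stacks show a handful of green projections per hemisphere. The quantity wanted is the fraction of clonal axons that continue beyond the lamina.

Green projections arise from two sources. Disc cells that lose Gal80 through recombination supply n axons, of which k pass the lamina. Bolwig's nerve, fluorescent despite Tub-Gal80, supplies one further bundle through the optic stalk into the brain, even when n is zero.

That nerve also passes the lamina, so indiscriminate counting gives (k + 1)/(n + 1) instead of k/n. If four clonal axons all stop correctly, zero becomes one fifth. More hemispheres cannot dilute the error, because each brings its own nerve.

Anatomy separates the sources. The nerve runs from near the mouth hooks to the larval optic neuropil and has no somata in the disc. Therefore, remove it first, and build n and k solely from axons traced to green disc somata. A disc without any must yield n = 0.

Some of k is normal. Separate R8 using Senseless, identify R2-R5 using Ro-tau-lacZ, which also marks the nerve, and compare with equivalently scored wild type.

The extra term rests on sparse observation and has no established mechanism. Test it in unshocked larvae of the complete genotype, where only the nerve should appear.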